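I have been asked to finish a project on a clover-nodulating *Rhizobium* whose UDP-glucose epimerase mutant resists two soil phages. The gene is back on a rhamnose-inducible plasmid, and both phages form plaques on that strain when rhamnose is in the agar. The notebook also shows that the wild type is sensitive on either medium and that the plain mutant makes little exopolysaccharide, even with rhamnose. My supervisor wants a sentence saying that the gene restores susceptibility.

I can't write that yet, because nobody has put phage on the mutant with rhamnose and without the gene. The inducer changed the sugar supply of a strain with defective sugar metabolism, and that alone might restore infection.

I see no route from rhamnose around this block, but sugars can rescue without an obvious route. The low polysaccharide reading doesn't settle it either, since a little receptor may be enough for plaques. I don't know whether this happens in *Rhizobium*, so I need plates.

I'll spot dilutions of each phage on the wild type, empty-vector mutant and complemented mutant, with and without rhamnose. I'll divide each titer by the wild-type titer on the same medium and look first at the empty-vector mutant with rhamnose. If it resists, the gene gets the credit. If it partly recovers, the gene gets only the further gain. If it matches the complemented strain, I'll switch to the native promoter.

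For now, I'll write that susceptibility returned on induction and that an effect of rhamnose has not been excluded.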